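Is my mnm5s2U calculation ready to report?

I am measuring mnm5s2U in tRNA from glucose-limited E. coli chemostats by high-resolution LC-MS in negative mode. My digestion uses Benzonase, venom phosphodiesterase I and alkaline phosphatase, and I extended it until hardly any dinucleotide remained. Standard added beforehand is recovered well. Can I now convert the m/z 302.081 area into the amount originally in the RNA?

The usual approach is to read that area off a standard curve, but this assumes every cleaved residue becomes free nucleoside. With your cocktail, breaking down the dinucleotide apparently also produces an unidentified compound 154 Da above mnm5s2U. Both your checks can pass regardless: the dinucleotide disappears either way, and added standard never has to leave RNA.

Add **m/z 456.1 ± 0.2** to your ion list, keeping 302.081 and the uridine-containing dinucleotide at 608.106. Inspect the full run, since they may elute apart, and narrow the window once you have a measured mass. Check isotopes and modified-base fragments, and exclude anything present in an enzyme-only blank.

Calculate total = A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is area and R is response per mole. Setting the responses equal is semiquantitative.

This behavior has only qualitative support from one laboratory. Test whether your total survives changes in dose and incubation, ideally also digesting a known quantity of modified oligonucleotide. Keep your calculation if the additional forms are negligible. If they are appreciable and lack calibration, report it as a minimum.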